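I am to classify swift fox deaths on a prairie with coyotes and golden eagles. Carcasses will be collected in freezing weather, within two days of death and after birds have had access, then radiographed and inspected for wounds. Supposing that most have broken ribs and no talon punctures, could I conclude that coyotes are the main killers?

Decay would be the usual worry, but two freezing days should cause little. What bothers me is that the bodies go on being damaged after death. Later damage can both erase the original marks and add misleading ones. Birds may eat the punctures, and feeding eagles can cut ribs, so I could credit coyotes with eagle kills.

I couldn't draw that conclusion, then. Arctic foxes killed by eagles sometimes keep feathers in their mouths, probably from biting back. That is only a lead for swift foxes, to be checked against tracks at the site.

I'll open each mouth before disturbing the head, photograph any feathers and send them for identification. Next I'll skin the neck and shoulders for bleeding punctures, whatever the skull looks like, and examine rib ends for tooth marks. Talon wounds that bled will mean an eagle kill. Eagle feathers in the mouth, with no sign of another killer, will mean a probable one. Feeding damage alone stays undetermined.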